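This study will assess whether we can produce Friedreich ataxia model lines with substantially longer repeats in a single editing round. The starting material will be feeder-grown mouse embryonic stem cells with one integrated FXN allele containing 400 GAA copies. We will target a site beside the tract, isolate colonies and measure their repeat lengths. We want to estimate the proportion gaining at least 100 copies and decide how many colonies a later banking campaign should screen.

**Treatment.** The primary arm will receive wild-type Cas9 with one guide cutting 13 bp downstream. Although D10A is attractive for sparing flanks, its nick causes no detectable expansion of this repeat in mouse embryonic stem cells. A full break increases the tract by roughly 100–240 copies in a few percent of clones, with about 90% staying the same length. Findings differ among laboratories, so we will verify the yield locally before banking begins.

**Procedure.**

1. We will include a mock arm and a D10A arm with the same guide.
2. For each enzyme, we will precomplex 122 pmol of protein with 230 pmol of guide RNA and electroporate two million cells.
3. We will transfer cells from feeders to gelatin after two days and pick about 96 colonies per arm ten days after electroporation.
4. We will run PCR across the repeat alongside parental DNA. A gain of 100–240 copies adds 300–720 bp.
5. We will confirm longer products by long-read sequencing and examine both flanks, since cutting may introduce small indels.

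**Scoring.** Clones will be classed as longer, unchanged, shorter or unscorable. An absent product will be unscorable and will never count as an expansion. Each arm's yield will be the number of confirmed gains of at least 100 copies divided by the number of clones screened, reported with an exact binomial interval. We will not attribute gains to Rad51 or out-of-register copying, as both remain unproven at FXN.

**Sample size.** At a true rate of 2%, a set of 96 clones would contain no gains about one time in seven. An empty first plate will therefore trigger further screening, up to about 300 cut clones.

**Decision.** If those show no confirmed gains, we will replace the guide. If confirmed gains exceed the mock background, we will proceed with wild-type Cas9, screening the desired number of lines divided by our measured yield, plus a margin.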